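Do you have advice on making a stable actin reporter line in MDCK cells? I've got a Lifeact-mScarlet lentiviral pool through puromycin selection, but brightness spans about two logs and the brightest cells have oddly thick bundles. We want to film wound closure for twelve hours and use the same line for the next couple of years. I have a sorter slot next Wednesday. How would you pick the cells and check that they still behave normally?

I'd sort a dim to moderate polyclonal pool. Those thick bundles probably reflect excess Lifeact, which perturbs actin turnover, and a pool avoids the considerable variation between MDCK clones.

1. Before Wednesday, image the cells at your movie settings to find the lowest usable brightness.
2. Bring parental cells as the negative control. Gate live singlets, exclude the brightest 20 to 30%, and collect low and medium bins, each spanning about threefold in brightness. Aim for at least 100,000 cells each, and filter just before sorting because MDCK cells clump.
3. After expansion, compare both with parental cells for doubling time, phalloidin pattern, and ZO-1 and E-cadherin staining. Add transepithelial resistance if barrier function matters.
4. Compare wound closure over twelve hours in three independent experiments. Include reporter cells filmed in transmitted light only, to separate phototoxicity from reporter effects.
5. Keep the dimmest pool that images well and matches the parent. Test for mycoplasma, freeze ten to twenty early vials plus working stocks, and thaw afresh every ten passages or so.

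If brightness drifts, sort again. If you need tighter uniformity, validate three clones, and if even dim cells have abnormal bundles, try F-tractin or a weaker promoter.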